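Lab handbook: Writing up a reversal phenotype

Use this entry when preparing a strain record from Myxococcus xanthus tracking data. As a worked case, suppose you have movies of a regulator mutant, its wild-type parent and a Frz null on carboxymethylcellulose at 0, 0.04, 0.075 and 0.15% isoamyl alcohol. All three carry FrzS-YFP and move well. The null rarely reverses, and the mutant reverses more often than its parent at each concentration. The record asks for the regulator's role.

1. Confirm that the scored direction changes coincide with FrzS-YFP pole switches. Pilus-driven cells also make stick-slip movements, which would inflate the counts.

2. Express each result as reversals per tracked minute and plot it against dose. This keeps differences in track length from passing as differences between strains.

3. Look at the top of the dose range. Interpretation needs special care when a mutant starts above wild type and then falls below it under strong drive, as happens when the FrzE receiver domain is disabled. A lost brake can then resemble a lost activator. Here the mutant is still ahead at 0.15%, which saturates the wild-type response, so the straightforward reading applies.

4. Skip further strain construction. Hyperactive receptors and deletions of positive regulators are worth making when there is evidence of a collapse, and these curves give none.

5. Attach the plot and complete the record, stating the range because the conclusion rests on those doses. Enter the regulator as an inhibitor of reversals from 0 to 0.15% isoamyl alcohol.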